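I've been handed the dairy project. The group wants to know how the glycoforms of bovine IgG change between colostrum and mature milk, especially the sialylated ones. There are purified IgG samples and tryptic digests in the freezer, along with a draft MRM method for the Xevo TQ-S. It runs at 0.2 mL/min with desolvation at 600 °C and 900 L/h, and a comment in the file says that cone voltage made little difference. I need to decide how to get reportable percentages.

That comment doesn't tell me the glycans survive. On this instrument, sialic acid can come off during spraying and drying whatever the cone is doing. With so much heat and gas, I could be understating the very forms the group cares about, so most of my effort belongs there.

First I need sensitive transitions. I'll try the m/z 138 oxonium ion and confirm it against 204 and 366.

Next I need a number for the damage. At a sialylated parent's retention time, I'll take its area P and the area D of the form one sialic acid short, giving F = D/(D + P). Cattle make both Neu5Ac and Neu5Gc, so I must use the right precursor masses. The native smaller form has to elute separately, or I'll need a pure standard.

I'll center the main experiment on 400 °C, 400 L/h and 3 kV, with the cone at 45 V and the offset at 55 V. Using pooled digest, I'll run all eight high and low combinations of temperature, gas and capillary voltage, plus replicated center points, in random order. I'll model F and parent area, then choose a region where F is minimal and the mature milk samples will still be measurable. If my flow needs more gas, I'll recheck F at each increase.

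I still have to screen cone and offset. The support for these starting values is narrow, resting on one Lys-C backbone on one instrument model, and my shorter tryptic peptides might respond to those voltages. If F stays put, I'll set both for sensitivity.

Even intact glycoforms respond unequally. I'll run released-glycan HILIC with fluorescence on some of the purified IgG, checking that other glycosylation sites contribute little. For each glycoform, k is its HILIC fraction divided by its MRM fraction, and I'll report kA/Σ(kA), where A is peak area.

Finally, I'll compare both methods on samples kept out of that calculation, watching especially for low sialylated values.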